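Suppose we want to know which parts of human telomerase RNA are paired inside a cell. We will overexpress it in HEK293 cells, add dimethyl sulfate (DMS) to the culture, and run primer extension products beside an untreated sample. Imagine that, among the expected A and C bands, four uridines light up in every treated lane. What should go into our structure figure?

You may want to erase those four bands, or draw an exotic fold to explain them. Erasing them throws away a clue, and the fold could be fiction. In this RNA, such uridines often coincide with pseudouridine, probably because it reacts with DMS more readily than ordinary U. Results differ between labs, though, so you must check your own sample.

Your tool is the carbodiimide CMCT. Take cellular RNA that has never seen DMS, denature it, and treat it with and without CMCT. Treat an unmodified transcript with CMCT too. An alkaline incubation then strips the adducts from G and U while leaving them on pseudouridine, and you extend your primer.

A stop found only in CMCT-treated cellular RNA is a probable pseudouridine. If there is no stop, consider the local environment. If either control shares it, leave it unassigned.

So our figure keeps all four bands, marked as possible pseudouridines. As a precaution we fold with A and C alone, and we give those uridines no structural meaning before the mapping is done.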